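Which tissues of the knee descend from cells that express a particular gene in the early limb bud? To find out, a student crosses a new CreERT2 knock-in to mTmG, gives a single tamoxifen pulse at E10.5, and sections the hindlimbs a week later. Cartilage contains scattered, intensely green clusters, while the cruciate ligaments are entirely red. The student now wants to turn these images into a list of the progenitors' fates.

The usual reading takes green cartilage as a positive control and strikes ligament from the list, but this confuses visibility with recombination. A descendant is scored only if its ancestor switched the reporter and its signal is detected. Approximately:

Expected labeled cells = true descendants × recombination probability × detection probability.

Brightness improves only the last factor. During a brief pulse, the middle factor can vary more than tenfold among Rosa26 reporters. When it is small, a major fate still shows up while a minor one may vanish.

In littermates with different reporters, the first factor is about equal. If detection is adequate for both, the ratio of labeling therefore reflects recombination. So breed driver heterozygotes with R26R-EYFP/mTmG mice, measure the labeled fraction of live limb cells by flow, and take ratios within several litters. Assume no winner for a new driver.

Reexamine ligaments using the more efficient allele, raising detection with anti-GFP. Verify new labeling with independent markers, driver expression at induction and uninduced controls. Because recombination remains incomplete, the labeled fraction gives a minimum contribution.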